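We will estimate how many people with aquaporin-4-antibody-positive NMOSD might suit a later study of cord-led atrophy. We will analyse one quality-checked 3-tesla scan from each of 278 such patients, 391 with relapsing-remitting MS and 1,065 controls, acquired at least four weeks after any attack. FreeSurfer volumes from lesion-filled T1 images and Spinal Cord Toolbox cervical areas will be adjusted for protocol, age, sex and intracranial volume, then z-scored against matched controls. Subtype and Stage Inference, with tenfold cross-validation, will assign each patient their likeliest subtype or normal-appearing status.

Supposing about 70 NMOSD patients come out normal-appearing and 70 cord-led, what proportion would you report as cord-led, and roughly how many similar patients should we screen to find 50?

The denominator matters most here. Dropping the 70 normal-appearing patients gives 70/208, or 34%, which would suggest screening about 150 people. But you cannot tell who is normal-appearing before scanning, so they belong in the recruitment denominator, and 150 scans would yield only about 38 candidates.

I also considered whether a single scan gives a stable label. As rough estimates, cervical cord area varies by 2 to 3% on rescanning, against about 10% between healthy people, so noise contributes around 0.2 to 0.3 z-score units. Appreciable atrophy of 1 to 2 units is several times larger. Borderline patients may switch labels, but in both directions, and residual swelling after recent myelitis should mask atrophy in only a few. It would take a net shift of about 14 patients to move the proportion by five percentage points, which is already your sampling uncertainty. Whether these patients go on to follow a cord-led trajectory is a question for the later study and does not alter the yield at screening.

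I would report 70/278, or 25% cord-led, with a 95% confidence interval of roughly 20 to 30%. Expect to screen about 200 similar patients to find 50, or roughly 165 to 250 across that interval. If the true proportion is 25%, screening 230 gives about a 90% chance of reaching 50, before allowing for refusals, unusable scans or other exclusions.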